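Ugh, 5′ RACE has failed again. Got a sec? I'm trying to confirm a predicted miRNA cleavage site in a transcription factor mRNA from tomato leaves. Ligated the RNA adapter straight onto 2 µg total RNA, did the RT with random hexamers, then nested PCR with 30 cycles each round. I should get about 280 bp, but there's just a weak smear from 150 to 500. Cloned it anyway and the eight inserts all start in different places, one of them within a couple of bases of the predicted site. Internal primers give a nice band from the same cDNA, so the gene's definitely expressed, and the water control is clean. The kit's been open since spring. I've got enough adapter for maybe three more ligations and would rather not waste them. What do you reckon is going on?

My bet is that the cleavage product is scarce and sixty cycles are amplifying random decay fragments. If your clones have proper adapter junctions, the ligase and adapter worked. The internal band doesn't show that the cleaved fragment is present, and one nearby clone isn't confirmation.

Save the adapter and start with your existing cDNA. Run RACE for an established target, such as a miR160-targeted ARF. Alongside it, retry yours with new gene-specific primers, a touchdown first round, then 20 to 25 nested cycles on a 1:50 dilution. Cut out the expected size even if it's faint, and sequence 15 to 20 clones. You want ends clustered opposite miRNA positions 10 and 11.

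If the control also smears, suspect degraded RNA or inefficient ligation. Check RNA integrity and replace the ATP-containing buffer before ligating again. If the control is sharp, enrich your target: ligate 100 to 250 ng of poly(A) RNA and prime the RT with gene-specific primers for both target and control.

Should that fail, there may be little cleavage in these leaves. Use stem-loop RT-qPCR to find tissue with more of the miRNA, and search public tomato degradome data for your site, which is worth doing today. The fallback is coexpressing the miRNA with normal and site-mutated targets in Nicotiana benthamiana.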